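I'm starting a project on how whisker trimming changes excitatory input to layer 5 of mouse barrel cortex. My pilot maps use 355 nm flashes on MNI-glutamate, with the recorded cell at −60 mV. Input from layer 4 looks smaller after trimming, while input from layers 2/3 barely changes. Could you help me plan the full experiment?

Map every cell twice, once normally and once with parvalbumin (PV) interneurons briefly silenced. Your flashes also recruit these fast cells, which seem to suppress excitatory neighbors before they spike. Stronger inhibition in layer 4 could therefore masquerade as lost connections, whatever your holding potential.

1. Inject Cre-dependent eNpHR3.0 virus into trimmed and untrimmed PV-Cre mice 2–4 weeks before recording. Confirm that expression covers the grid.
2. Find a 593 nm intensity that eliminates flash-evoked spikes in cell-attached PV recordings.
3. For silenced maps, illuminate from 7 ms before each flash until 60 ms afterward. Avoid gabazine, which makes slices epileptiform.
4. Total the EPSCs beginning at 3–25 ms, then subtract spontaneous rate × mean amplitude × 22 ms.
5. Compare groups using silenced maps, and report silenced-to-control ratios by layer.

A deficit that persists supports weaker excitation, while one that disappears points toward altered inhibition. The supporting evidence is slim, so verify that yellow light reduces early IPSCs, recorded near −5 mV, in both groups.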